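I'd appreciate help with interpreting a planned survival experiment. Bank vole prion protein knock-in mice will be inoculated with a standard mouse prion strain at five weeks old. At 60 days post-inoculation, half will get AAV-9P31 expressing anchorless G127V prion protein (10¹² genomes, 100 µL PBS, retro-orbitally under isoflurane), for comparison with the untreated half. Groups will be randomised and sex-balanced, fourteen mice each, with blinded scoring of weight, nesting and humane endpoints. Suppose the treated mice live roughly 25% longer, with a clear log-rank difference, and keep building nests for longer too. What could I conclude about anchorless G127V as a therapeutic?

If this result later proved misleading, the first place I would look is the untreated comparison. Blinding and randomisation cannot separate the protein from the anaesthetic, capsid and immune response that accompany it. To explain your result, though, these would have to delay prion disease by a quarter of its course, probably more than a month. Brief isoflurane and a single AAV dose are very unlikely to do that. Inflammation is generally neutral or harmful in established brain infection, and these mice should be largely tolerant to a protein closely resembling their own PrP. Vector effects might shift survival by days, but they are a poor explanation for this much benefit with preserved nesting.

The other thing your design cannot see is which feature of the protein matters. You are adding extra PrP, making it secreted and introducing V127 together. Soluble PrP could conceivably act as a decoy regardless of the mutation. However, anchorless wild-type PrP can itself convert and form amyloid, whereas V127 resists conversion and can inhibit conversion of wild-type PrP. A contribution from the mutation is therefore plausible, although unproven. This limits the mechanistic claim without undermining the treatment effect.

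You could conclude that a single dose of this vector, given 60 days into infection, extends survival by roughly 25% and delays functional decline in this model, most likely through the expressed protein. That is good preclinical proof of concept. It would not establish a cure, efficacy after symptoms begin, or activity against human strains, and human delivery would need separate work because 9P31 relies on a mouse receptor interaction. I would confirm brain expression and measure protease-resistant PrP at a matched time point. To claim that V127 or anchor removal is responsible, follow up with anchorless wild-type and anchored G127V arms alongside a non-coding vector.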